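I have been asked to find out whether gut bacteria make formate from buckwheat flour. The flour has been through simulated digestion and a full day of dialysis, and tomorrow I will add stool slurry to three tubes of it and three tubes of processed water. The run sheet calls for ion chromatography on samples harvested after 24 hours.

That schedule cannot answer the question. Formate may remain in the digest despite dialysis, so my buckwheat tubes could lose formate overnight and still finish above the water tubes. I will sample all six as soon as the slurry is in, spin the aliquots promptly and freeze the supernatants. Then I will calculate final minus initial formate for each tube and subtract the mean water change from the mean buckwheat change. Too little is known about carryover for me to guess its size, and another flour's starting value would not substitute for this one's.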